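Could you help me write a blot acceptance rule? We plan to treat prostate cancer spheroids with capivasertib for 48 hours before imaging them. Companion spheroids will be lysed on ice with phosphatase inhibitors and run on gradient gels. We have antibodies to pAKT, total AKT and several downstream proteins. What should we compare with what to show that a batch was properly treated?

Most people would worry about losing phosphates during lysis, but your ice and inhibitors address that.

The open choice is your reference, in a treatment long enough to change protein levels. Anything that responds to treatment adds its own response to every comparison made with it. In a mouse ear repeatedly exposed to ultraviolet on one face, the other face loses deep pigment, so using it as the control inflates the tan.

Total AKT is your tempting other face. A drop would inflate pAKT/total AKT and make good batches look underloaded.

ATP-competitive inhibitors such as yours can reduce total AKT over many hours, though you'll need about three pilots to learn whether that happens in your spheroids. Use them also to set limits and pAKT's direction, which is usually up but sometimes down. Judge loading by total protein stain, and pass batches with pS6 below vehicle, confirmed by pPRAS40. Neither penalise nor require AKT loss.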